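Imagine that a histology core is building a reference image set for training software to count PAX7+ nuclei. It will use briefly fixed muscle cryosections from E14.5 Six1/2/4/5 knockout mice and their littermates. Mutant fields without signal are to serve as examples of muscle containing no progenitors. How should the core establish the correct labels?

An image shows only the cells that the stain detects. Thus, background aside, visible cells equal cells present multiplied by the fraction detected. Bright littermates cannot establish that fraction in mutants, where, on slender evidence, citrate misses cells that cold acetone reveals.

Adjacent sections contain similar numbers, so varying their treatment exposes differences in detection. Prepare both genotypes identically, then compare citrate, acetone (−20°C for 10 minutes, air-dried for 10) and both, against no-primary backgrounds. Produce all images with the most sensitive specific treatment. Since detection may remain incomplete, label a field progenitor-free only when an independent marker concurs.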